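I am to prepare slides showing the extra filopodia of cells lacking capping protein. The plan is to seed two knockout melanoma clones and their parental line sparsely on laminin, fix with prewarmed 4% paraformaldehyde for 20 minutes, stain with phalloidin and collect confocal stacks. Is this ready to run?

Fragile protrusions make everyone nervous about fixation, but warm paraformaldehyde is a standard way to preserve them.

I pause longer over judging cell shape in just one environment. Surroundings that oppose a change can make altered cells look unresponsive. That happens to capping protein knockout fibroblasts on fibronectin, which build stress fibers and large adhesions with no extra filopodia, although they make many on glass or poly-L-lysine. Strong spreading probably pulls their membranes too taut.

For that to spoil my slides, my pairing of cell and surface would have to suppress the protrusions. These are melanoma cells on laminin, a pairing in which the knockout forms abundant filopodia. I therefore have no need of the less adhesive surfaces that fibroblasts would call for. I will run the plan as written and name laminin in the caption.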